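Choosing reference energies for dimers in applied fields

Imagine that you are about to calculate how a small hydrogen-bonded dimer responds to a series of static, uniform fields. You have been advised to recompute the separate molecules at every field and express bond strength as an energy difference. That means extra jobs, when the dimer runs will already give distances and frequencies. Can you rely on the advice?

Yes. It keeps the molecules' own field stabilization out of the binding energy and captures strengthening that distances miss. Water and linear hydrogen fluoride dimers, for example, gain binding above about 0.5 V/Å in a donor-to-acceptor field at almost constant length.

1. Relax the dimer and each free monomer at every field, aligning the monomer dipoles with it. Bound and separated states then share the same conditions.

2. Evaluate D(F) = E_donor(F) + E_acceptor(F) − E_dimer(F). This measures the pair's stability against separation within the field.

3. Treat the donor X–H red shift as secondary evidence, after deducting the monomer's shift, because unbonded molecules red-shift too.

4. Obtain interaction energies at zero and your working field, using same-field monomers fixed in their dimer shapes and orientations. This removes the deformation and reorientation costs included in D.

5. Compare the trends. When they match, report D alone as the strength. When they differ, report D for the pair's overall stability alongside the interaction energy for its contact.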